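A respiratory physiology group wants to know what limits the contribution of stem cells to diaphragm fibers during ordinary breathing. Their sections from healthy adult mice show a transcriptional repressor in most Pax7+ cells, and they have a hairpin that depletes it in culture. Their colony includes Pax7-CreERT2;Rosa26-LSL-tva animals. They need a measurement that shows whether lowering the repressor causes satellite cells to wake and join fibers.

The design follows from how a cell, and later a fiber, acquires a label.

First, the cell needs a receptor. Tamoxifen induces TVA on satellite cells in these mice, allowing RCASBP(A) to enter.

Second, the vector must integrate. RCAS favors dividing cells, which makes a preparatory injury seem necessary. Yet injury starts activation within minutes and erases the state being tested. Avian retroviruses depend less strictly on mitosis than murine leukemia virus does, which may explain why repeated systemic doses can give usable labeling in intact muscle. Therefore, wait three days after tamoxifen, then inject concentrated vector into the tail vein daily for three days. Use CMV-mCherry with a U6-driven targeting hairpin in one group and a scrambled hairpin in another.

Third, a labeled cell either stays single or fuses and colors a fiber. Confirm in a few mice that fibers are dark at 72 hours, so later color can be attributed to fusion. Collect the others three weeks after dosing ends, fix at once, and image mCherry and laminin with Pax7 or MyoD. Labeled single cells in controls should be over 95% Pax7+ and under 5% MyoD+.

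Now suppose a fraction p of N satellite cells was infected. Whole cross-sections contain about S = pNs labeled single cells and F = pNf labeled fibers, where s and f are the yields of each per infected cell. Dividing gives:

Activation index = F/S = f/s.

Infection efficiency approximately cancels. Compute this per mouse. A rise in both the index and the MyoD+ fraction indicates lost quiescence among labeled cells, even if total Pax7 counts hold steady.

The evidence is thin and laboratories report mixed success, so verify the baseline in diaphragm and measure p in a pilot to set dose and section number. Include injected TVA-negative mice for background, and give EdU during dosing to detect a bias toward dividing cells.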